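Holding an uncertain part of a model fixed does not remove its uncertainty. It transfers any error to the parts still allowed to move.

Consider fitting a smooth free energy curve to simulation output. If the noise is set to sampling error alone, every other discrepancy must be explained by the curve. The fit shortens its smoothness scale and follows meaningless bumps.

Or consider a surgical microscope that maps a fluorescent tumour marker. Stray lamp light can tilt the background upward across the spectrum. A fit that prohibits this tilt leaves the light in its residuals and marker estimates, making them less certain. In both cases, the cure is to fit what had been dictated.

**Worked case**

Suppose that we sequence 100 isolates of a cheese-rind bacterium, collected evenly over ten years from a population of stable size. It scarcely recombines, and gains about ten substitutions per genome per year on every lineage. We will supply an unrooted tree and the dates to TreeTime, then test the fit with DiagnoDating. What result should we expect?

A steady clock seems to promise a pass, but the tree's starting point is selected by a preliminary calculation and then imposed. The root is our fixed noise level or prohibited tilt, and the durations must stretch or shrink around it. When it is wrong, some branches carry too many substitutions for their time and others too few. We might then discard a correct clock model.

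TreeTime roots by root-to-tip regression, which treats related tips as independent. Under these conditions, expect a failed check in roughly a quarter to a third of datasets, compared with a few percent given the true root. These figures say nothing about the size or direction of date errors. Instead, use BactDating with `model="poisson"` and `updateRoot=TRUE`, on branch lengths in substitutions. Check residuals on posterior trees, and expect failures no more than about 5% of the time.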